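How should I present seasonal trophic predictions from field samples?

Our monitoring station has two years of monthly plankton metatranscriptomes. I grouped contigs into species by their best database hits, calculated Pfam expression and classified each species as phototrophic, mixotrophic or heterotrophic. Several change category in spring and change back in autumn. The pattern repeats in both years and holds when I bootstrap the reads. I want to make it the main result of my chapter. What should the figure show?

It should show calls from two separate reference databases, with pathway expression underneath. A bin contains only what resembles its reference, so missing reference genes become apparent zeros in expression. Both years and every bootstrap share those gaps. A switch can therefore be very repeatable and still vanish with another database.

Repeat the assignment with, say, EukProt and PhyloDB, after checking their species coverage and overlap in source transcriptomes. Hold the search settings and classifier preprocessing constant. Give each species two rows of monthly calls, leaving blanks where profiles fail the model's completeness rule. Label any switch confined to one row unresolved, and inspect which contigs and features differ.

Below those rows, plot each bin's summed transcripts per million for KEGG photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy pathways. Databases can agree and still mislead, so question a phototrophic call with hardly any photosynthesis transcripts.

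Build the chapter around shifts that pass both checks, calling them predictions until feeding is measured. There is too little evidence to say beforehand how many will pass.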